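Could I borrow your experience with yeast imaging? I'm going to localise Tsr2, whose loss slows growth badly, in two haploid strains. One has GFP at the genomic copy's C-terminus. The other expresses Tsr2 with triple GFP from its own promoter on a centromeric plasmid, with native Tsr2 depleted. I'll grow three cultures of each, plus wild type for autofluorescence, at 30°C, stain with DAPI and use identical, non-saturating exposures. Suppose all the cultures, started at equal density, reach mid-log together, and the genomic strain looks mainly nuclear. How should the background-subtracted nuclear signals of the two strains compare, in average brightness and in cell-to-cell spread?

The first thing I notice is the size of that triple tag. Tsr2 is only about 24 kDa, and three GFPs bring it to roughly 105 kDa, which would diffuse through nuclear pores very slowly. Could that keep it out of the nucleus or stop it working? Active import handles much larger cargo, though, and your growth result is informative. With native Tsr2 depleted, those cells depend on the fusion, and a serious defect would slow them down. They keep pace with wild type, as does the genomic strain, so both fusions are doing the job, and I'd expect both to be mainly nuclear.

That leaves fluorophores and gene copies. With the same promoter and three GFPs per molecule, the plasmid strain's nuclei should be clearly brighter, roughly threefold as a first estimate. Extra plasmid copies could push that higher, while incomplete maturation or faster turnover could pull it lower.

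The spread should differ too. The genomic strain has one stably inherited locus, whereas a centromeric plasmid sits at one copy in some cells and two or more in others, and is occasionally lost. That should give some especially bright nuclei and a few dim ones.

So expect the plasmid strain to be both brighter and more variable. Compare the coefficient of variation for each culture, since a higher mean would raise the standard deviation by itself.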